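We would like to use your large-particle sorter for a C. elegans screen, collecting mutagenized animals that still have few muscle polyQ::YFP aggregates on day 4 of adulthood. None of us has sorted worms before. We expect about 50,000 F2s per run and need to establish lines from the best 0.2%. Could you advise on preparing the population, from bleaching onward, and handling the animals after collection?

Plan around fertility, because day 4 hermaphrodites have largely exhausted their sperm and give few offspring even when mated. I'd pilot the whole procedure on unmutagenized animals and count how many of 100 sorted worms found lines.

Bleach gravid F1s in independent pools, hatch overnight in M9, and plate about 2,000 L1s per 15 cm plate with concentrated OP50 at 20°C. From day 1 of adulthood, remove larvae daily by settling or with a 40 µm strainer, and replate on fresh food. Avoid starvation and continuous FUdR, which both alter aggregation and compromise breeding. Save each pool's day 1 or 2 larvae, so you can recover mutations from sterile hits.

A brief FUdR pulse, however, can increase the offspring from day 4 matings. Give half your pilot 25 µM for 24 hours from late L4, then wash onto drug-free plates. The gain is uncertain at 20°C, so adopt it if recovery improves and aggregate counts hold steady. It stops early eggs hatching, so leave part of each pool untreated for backup larvae.

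On sorting day, wash three times in M9 with 0.01% Triton X-100, remove debris, and dilute to about one worm per µl. Bring age-matched parental animals and younger ones with few aggregates to set the gates. We would gate adults by time of flight and extinction, then select on fluorescence peaks along the body, since total YFP reports aggregation poorly. Excluding dim animals removes silenced transgenes. Allow two to three hours including setup, and wash in batches so worms spend under an hour in liquid.

Collect the best 0.5 to 1% onto seeded plates and choose your 100 under a fluorescence dissecting scope. Put each on a small lawn with five young males that day, ideally from the parental reporter strain to keep the transgene homozygous. Keep plates for a week, since one larva is enough.

Recessive phenotypes will vanish in the cross progeny and return in a quarter of the next generation. Single about 20 of those per hit and let them lay before scoring on day 4. Treat hits from one pool as possible siblings.

If pilot recovery is poor even with the pulse, use smaller pools and rescreen the saved larvae clonally, or sort on day 2 or 3 if the phenotype allows.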